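A hasty reader who finds no 4.8 Å peak in a peptide's X-ray scattering will declare that it has no β-sheets. Yet some fibrils built from these sheets lack the peak and show one near 6 Å, possibly because they pack differently. Infrared spectroscopy still finds the sheets.

Similarly, an antibody kit designed for the human hormone gastrin can miss raised levels in mice. Poor recognition of the mouse form is one possibility, alongside low sensitivity and serum background. In both cases, a test established on one version of its target is trusted on another.

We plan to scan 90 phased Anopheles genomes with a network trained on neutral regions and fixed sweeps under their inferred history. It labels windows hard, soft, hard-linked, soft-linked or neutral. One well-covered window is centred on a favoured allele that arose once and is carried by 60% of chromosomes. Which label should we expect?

This detector also faces an unfamiliar version of its target, which may lack the cue it relies on.

| Detector | Familiar form | Form at risk |
|---|---|---|
| Scattering peak | Usual sheets | Differently packed sheets |
| Antibody kit | Human gastrin | Mouse gastrin |
| Network | Completed sweep | Sweep at 60% |

The comparison suggests a miss, but only simulation tells us the likely label. Partial hard sweeps can be called mostly linked, and rarely soft, even when perfectly centred, probably because they resemble the flanks of completed sweeps. We would then seek the selected gene in the wrong window.

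Results differ between labs, so first pass simulated partial sweeps through your network. Unlike a kit, it can be taught the missing form. Add partial hard, partial soft and a linked class for each, with about 2,000 simulations per class and final frequencies of 0.20–0.99. On held-out simulations, nine classes should recover most partial hard sweeps at little cost to the original five.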